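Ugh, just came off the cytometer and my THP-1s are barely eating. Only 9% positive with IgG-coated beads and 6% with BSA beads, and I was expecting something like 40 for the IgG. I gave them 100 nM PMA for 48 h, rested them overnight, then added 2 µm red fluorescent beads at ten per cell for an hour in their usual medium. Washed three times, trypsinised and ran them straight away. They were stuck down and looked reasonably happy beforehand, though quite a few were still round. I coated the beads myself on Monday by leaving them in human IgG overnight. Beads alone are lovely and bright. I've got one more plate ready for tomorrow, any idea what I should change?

My best bet is the IgG coating, since 9% against 6% suggests the cells see little difference between the beads. Check today by staining both sets with fluorescent anti-human IgG in another colour. The IgG beads should shift strongly.

If they don't, wash fresh beads to remove surfactant, rotate overnight in 1 mg/mL IgG in protein-free PBS, then wash three times. If they do, wash them thoroughly anyway, as leftover free IgG blocks Fc receptors. Better still, if you have rabbit anti-BSA IgG, put it on your BSA beads for an hour at a non-clumping dilution, which leaves the Fc facing out.

Next is poor contact, because 2 µm polystyrene barely settles in an hour. Tomorrow, spin the beads onto the cells at 300 g for 3 minutes and allow two hours in warm serum-free medium. Compare old and new beads at 10 and 30 per cell, keeping BSA controls and one well on ice for surface binding.

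Incomplete differentiation comes last, and some round cells are normal. Include serum-opsonised fluorescent zymosan if you have it. If that fails too, check CD11b, CD32 and CD64, and give the next batch about 25 nM PMA followed by three days' rest.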